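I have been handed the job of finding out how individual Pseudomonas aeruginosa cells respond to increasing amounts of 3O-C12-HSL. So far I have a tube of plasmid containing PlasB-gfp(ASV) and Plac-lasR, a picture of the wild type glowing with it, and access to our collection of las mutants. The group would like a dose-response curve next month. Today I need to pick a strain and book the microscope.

Brightness reflects added signal only if the cell has a working receptor and time to accumulate GFP. That wild-type picture cannot vouch for the plasmid's lasR, because the chromosome supplies its own. The Plac copy might contribute nothing detectable, so I will pick ΔlasI with native lasR intact. Experience varies among labs, which means checking for myself. Before using any lasR deletion, I will run it beside ΔlasI for six hours, with solvent and with 1 µM signal.

How long should I book? Despite its tag, this GFP may take around six hours to halve. I can move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. With growth rate µ, the half-time toward steady state is ln(2)/(k + µ). I need whole days and uninduced starting cultures, since resetting takes longer than rising.

I cannot assume 1 µM is saturating either. My pilot will climb in half-log steps from 1 nM to 10 µM, or beyond until it flattens. Then I will cluster doses near the midpoint, recording intensity, fraction ON and growth.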